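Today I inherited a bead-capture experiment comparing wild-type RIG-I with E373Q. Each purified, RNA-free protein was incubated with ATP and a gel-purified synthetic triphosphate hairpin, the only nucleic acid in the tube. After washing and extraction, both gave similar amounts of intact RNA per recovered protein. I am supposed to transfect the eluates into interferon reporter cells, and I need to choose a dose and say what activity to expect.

Does the mutation give me any reason to expect a dead eluate? It would in a pulldown from infected cells. There, E373Q cannot release abundant host duplexes, which apparently tie up the protein and exclude viral RNA, so even a generous yield can be inactive.

That requires competing RNA, and these tubes contained none. The proteins started out free of RNA and were offered a single hairpin. Whatever either one captured must be that hairpin, and extraction removes the protein before the reporter cells see it. A nanogram from one eluate should therefore be as active as a nanogram from the other.

I will run the ordinary comparison. I will choose a dose in the responsive range of the input hairpin, transfect equal masses in replicate, and include a beads-only eluate and a mock transfection. After subtracting background, I will compare the signals directly. Recovered mass is a fair measure of captured ligand here, so the similar yields lead me to expect similar total activity as well.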